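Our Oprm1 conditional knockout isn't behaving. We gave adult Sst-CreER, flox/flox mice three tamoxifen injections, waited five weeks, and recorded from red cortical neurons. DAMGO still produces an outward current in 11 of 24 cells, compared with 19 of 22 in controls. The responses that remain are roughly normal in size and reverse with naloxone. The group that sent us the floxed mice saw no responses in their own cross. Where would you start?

I'd start with incomplete recombination. Normal-sized, naloxone-sensitive responses in fewer cells suggest that some neurons lost the receptor while others kept a working allele. Reporters often recombine more easily than the target, especially with a brief CreER pulse. Your numbers suggest that only about half of the would-be responders were knocked out, and five weeks should be ample for receptor turnover.

Ask the other group which driver and induction schedule they used, since a constitutive Cre could explain the whole discrepancy. Then test existing tissue with an in situ probe confined to the floxed exons, scoring red cells against controls. Deletion PCR on bulk cortex only shows that some recombination happened.

For the next cohort, give 75 to 100 mg/kg tamoxifen daily for five days, with a second round if your protocol allows, and make sure it's fully dissolved. Using flox/null mice also helps, because only one allele needs excising. If that falls short, use constitutive Sst-Cre if developmental deletion is acceptable, or local AAV-Cre if adult timing matters more than cell specificity.

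If the transcript really is gone, consider an indirect effect, since DAMGO can reduce input from neighboring cells. Repeat with TTX and synaptic blockers, and check that 1 µM CTAP blocks the response, because naloxone isn't mu-selective.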